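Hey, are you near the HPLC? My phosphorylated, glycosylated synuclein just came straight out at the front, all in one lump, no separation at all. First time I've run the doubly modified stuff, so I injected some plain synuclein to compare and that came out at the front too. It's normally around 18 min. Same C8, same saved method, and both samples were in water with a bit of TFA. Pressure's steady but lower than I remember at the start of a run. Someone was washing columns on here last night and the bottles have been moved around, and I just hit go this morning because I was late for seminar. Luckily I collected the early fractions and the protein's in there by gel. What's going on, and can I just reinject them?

It sounds like there's too much organic on the column at the start, most likely because line A is in the wrong bottle or still full of last night's wash solvent. That explains both the low pressure and the plain synuclein failing, so your modifications aren't to blame. Hold off reinjecting for now.

Trace both lines, put A in fresh water with 0.1% TFA and B in your usual acetonitrile mix, and purge each. Check that the installed column really is your C8, since a swap is the other good candidate. Equilibrate for 10 to 20 column volumes, watch for the usual pressure, then inject plain synuclein. If it's back at 18 minutes, you're set. If not, try a known good column. Failure on that too points to pump proportioning, such as a valve leaking B.

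Your fractions should be fine, but they probably contain enough organic to run straight through again. Dilute them with aqueous 0.1% TFA to about 10% organic or less (tenfold if you don't know the content), and load by repeated injections at starting conditions before running one gradient. If that volume is awkward, dilute enough to freeze, lyophilize and redissolve, using 6 M guanidine if it's stubborn.

Keep them cold meanwhile, try a small portion first, and collect the front again just in case.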